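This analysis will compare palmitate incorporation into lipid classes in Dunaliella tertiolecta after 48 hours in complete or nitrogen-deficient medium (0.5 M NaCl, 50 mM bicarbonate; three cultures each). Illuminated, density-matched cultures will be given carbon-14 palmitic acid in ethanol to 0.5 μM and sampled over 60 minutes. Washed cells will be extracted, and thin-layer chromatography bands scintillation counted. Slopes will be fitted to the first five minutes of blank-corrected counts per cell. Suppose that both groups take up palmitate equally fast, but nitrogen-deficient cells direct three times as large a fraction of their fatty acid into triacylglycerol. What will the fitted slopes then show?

Fatty acid labelling of this kind is most familiar in animal cells and yeast, and it relies on the label being a small addition that reaches the acylation enzymes promptly. Dunaliella makes its own fatty acids in the chloroplast, but it can also activate and esterify external palmitate, and it has no rigid wall to delay access.

I would first ask whether the palmitate could itself drive triacylglycerol synthesis. At 0.5 μM you supply 0.5 nmol per millilitre. Assuming roughly one to several million cells per millilitre, each containing a few picograms of fatty acid, that is only around a few percent or less of the fatty acid already present. Fatty acid loading usually involves tens to hundreds of micromolar. Your dose, given equally to both groups for five minutes, is unlikely to override a metabolic state established over 48 hours. The same goes for a small, matched volume of ethanol.

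A second question is whether the early counts are linear. The small dose could become depleted, or label could pass through precursor pools before reaching triacylglycerol. Equal uptake at matched density means that depletion would affect both groups alike, so it would lower the absolute slopes while largely preserving their ratio. A precursor lag would need to be both substantial and different between groups to hide a threefold change. Acyl-CoA pools are small and turn over quickly, and your time course will reveal any marked curvature.

You should therefore see similar slopes for total label per cell, with a triacylglycerol slope about three times as steep in nitrogen-deficient cells. The summed slopes of the other fractions, probably mainly polar lipids, will fall by the corresponding absolute amount. For example, if triacylglycerol's share rises from 10% to 30%, the remainder falls from 90% to 70%. These slopes describe the allocation of supplied palmitate, rather than total lipid synthesis.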